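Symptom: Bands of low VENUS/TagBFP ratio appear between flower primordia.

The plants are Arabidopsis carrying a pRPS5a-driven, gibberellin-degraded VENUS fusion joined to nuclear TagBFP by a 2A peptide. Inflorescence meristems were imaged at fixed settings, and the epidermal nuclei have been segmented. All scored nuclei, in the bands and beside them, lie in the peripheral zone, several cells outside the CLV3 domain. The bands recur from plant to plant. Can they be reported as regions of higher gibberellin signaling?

Check first where the compared nuclei sit. With this promoter and fluorophore pair, the ratio drops at the meristem center even when VENUS has no degron. A comparison of stem cells with the periphery therefore needs a baseline from a nondegradable line. Your nuclei all lie well outside the center, where that baseline is nearly even, so read the ratios in the usual way, without spatial correction.

1. Keep to the epidermal layer, so that you do not mix nuclei imaged through different amounts of tissue. Remove saturated nuclei and any that the segmentation has merged.

2. Subtract background from each channel and calculate R = VENUS/TagBFP for every nucleus.

3. Align the meristems on their centers and by primordium position. Outline the regions between primordia and the neighboring comparison regions from anatomy. Drawing them around low ratios would build the answer into the analysis.

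4. For display, map signaling as C − R, where C is one constant larger than every ratio. A value of 3 will do if all ratios are below 3. Use R itself for statistics.

5. For each plant, divide the median R between primordia by the median R in the neighboring peripheral cells. Average these quotients and bootstrap whole plants for a confidence interval. Nuclei from one meristem are not independent replicates.

6. If the line has not already been tested, confirm that applied gibberellin lowers R relative to a mock treatment.

If the sensor responds and the interval lies convincingly below one, report higher gibberellin signaling between primordia. Call it signaling rather than concentration, because degradation depends on receptors as well as on the amount of hormone present.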